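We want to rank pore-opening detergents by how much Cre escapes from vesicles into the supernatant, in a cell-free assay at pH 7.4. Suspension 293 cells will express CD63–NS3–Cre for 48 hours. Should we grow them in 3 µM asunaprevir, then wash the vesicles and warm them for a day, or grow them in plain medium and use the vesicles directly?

Most people would worry about drug carryover harming recipient cells, but your assay has none. I would look instead at how the first route postpones a reaction until after purification. A linker that cuts itself during production need not do so in a purified particle, and whatever stays uncut stays anchored.

Here the postponed reaction is the one that lets Cre leave the membrane. After production in asunaprevir, Cre is almost entirely tethered, and warming isolated vesicles for up to 72 hours frees no appreciable amount. Nobody has established why. A detergent could open large holes without letting Cre out, and you would score it as inactive.

Take the second route. Uninhibited cleavage appears slow enough for some fusion to enter vesicles before releasing its cargo. Culture in serum-free medium at 37°C without asunaprevir, harvest at 48 hours, and isolate at 4°C. Blot for Cre, and confirm that the free band resists proteinase K unless the vesicles are dissolved with detergent. Some fusion will remain, about 60 kDa higher, so calculate leakage from the free band alone, and skip the warm incubation.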